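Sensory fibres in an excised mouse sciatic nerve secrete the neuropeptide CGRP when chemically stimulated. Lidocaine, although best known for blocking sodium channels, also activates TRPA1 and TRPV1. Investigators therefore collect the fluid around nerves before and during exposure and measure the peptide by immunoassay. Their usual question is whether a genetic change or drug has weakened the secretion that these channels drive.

The decisive choice is concentration, and it should be 10 mM. At this level, the absence of either channel cuts release by more than 90%, and the absence of both abolishes it. Because these effects are not additive, a nearly silent nerve does not reveal how many channels are affected.

A stronger stimulus gives a poorer test. At 30 mM, wild-type secretion declines, whereas knockout secretion rises through a mechanism that needs no external calcium and draws partly on internal stores. The groups converge, concealing real defects.

Equilibrate nerves for 30 minutes at 32°C in carbogenated synthetic interstitial fluid with 1.5 mM calcium. Transfer them at five-minute intervals through two baseline baths, one containing 10 mM lidocaine at pH 7.4, and a recovery bath. Calculate evoked release as stimulated CGRP minus the preceding baseline, and apply a Mann–Whitney test. Use each nerve once.

The concentration at which the mechanism changes is unknown. Any alternative stimulus should be validated by showing that it fails in double-knockout nerves.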